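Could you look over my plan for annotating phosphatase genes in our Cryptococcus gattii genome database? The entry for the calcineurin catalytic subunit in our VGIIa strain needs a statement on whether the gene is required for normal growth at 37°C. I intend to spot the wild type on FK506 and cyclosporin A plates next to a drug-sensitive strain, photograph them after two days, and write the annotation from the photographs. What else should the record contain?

The record needs a deletion phenotype, because those photographs could lead you to annotate a needed gene as dispensable. VGIIa strains typically tolerate both drugs on agar at 37°C. In at least one, however, deleting the catalytic subunit clearly impairs growth on those plates. FK506 understates that defect, and cyclosporin A does too, though less clearly. That strain also needs calcineurin for virulence in mice. Here is how I would establish the answer for yours.

1. Make two independent deletion mutants in your strain and two in the sensitive strain. Agreement within each pair guards against annotating an accident of transformation.

2. Spot fivefold dilutions of all parents and mutants on drug-free YPD agar, on YPD with 1 µg/mL FK506 and on YPD with 100 µg/mL cyclosporin A. Read them after 48 hours at 24°C and 37°C. The main comparison is untreated mutant against untreated parent. It gives a qualitative measure of dependence, though it will not tell you why a drug acts weakly.

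3. Follow parents and mutants for 96 hours in triplicate shaken YPD cultures, started at 0.2 OD600/mL, at both temperatures. Do not skip this. In the known tolerant strain, mutants do better at 37°C on agar than mutants of sensitive strains, but that advantage disappears in liquid. Neither assay has been shown to be the truer one.

4. If you want future entries to use a drug as a substitute for deletion, repeat the spots with vehicle, the standard dose and a higher soluble dose, with and without pretreatment. A treatment qualifies when the treated parent matches the untreated mutant and the mutant suffers no added harm at either temperature. Use it only under the conditions that passed, and rely on mutants if none do.

Give the gene separate agar and liquid annotations based on the mutants, and enter the inhibitor results in their own field as drug responses.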